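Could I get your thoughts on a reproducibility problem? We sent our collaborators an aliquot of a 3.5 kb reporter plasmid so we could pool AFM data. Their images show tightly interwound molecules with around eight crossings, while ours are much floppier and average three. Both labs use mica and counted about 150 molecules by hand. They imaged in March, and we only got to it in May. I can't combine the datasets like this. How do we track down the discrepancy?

I'd suspect deposition conditions first, especially if you use magnesium and they use nickel or coated mica, with nicking during storage a close second. Start by asking what they used and running both labs' remaining aliquots on one 0.8% agarose gel without intercalator, staining afterwards. If both are mostly supercoiled, look to the imaging. If yours is mostly open circle, the DNA has changed.

These are the causes I'd consider:

- The surfaces or buffers may differ. Magnesium on bare mica in low salt can let supercoiled plasmids lose most of their crossings as writhe shifts into twist. Nickel retains more, APS or polylysine traps them, and higher salt tightens the interwinding. The cation alone could explain a gap like yours. Compare exact protocols, including rinsing, drying and imaging in air or liquid, then adopt one.

- Your aliquot may have become nicked between March and May through nuclease contamination or repeated thawing. Your existing counts offer a clue: open rings plus a minority near eight crossings suggest nicking, while a uniform shift suggests deposition. The fix is fresh stock in TE, frozen in single-use aliquots.

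- You may count differently, particularly in tight stretches where crossings aren't resolved. That wouldn't explain the floppier shapes, but could widen the gap. Swap 30 blinded molecules each and agree on rules, including whether open circles are excluded.

If the gel doesn't settle it, exchange aliquots and have each lab image both in the same week using its usual method. A difference that follows the tube is the DNA, and one that follows the lab is the method. If it follows the tube despite matching gels, compare topoisomers on a chloroquine gel and confirm that both came from the same prep.

A 3.5 kb plasmid at typical bacterial supercoiling is underwound by about 20 turns, so their eight crossings are plausible, and I'd try their protocol first.

Plan on reimaging at least one dataset, since no correction factor will make these comparable. Use one stock, three independent depositions per lab and a deliberately nicked control. Pool once the difference between labs is comparable to the variation between depositions, treating each deposition as a replicate.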